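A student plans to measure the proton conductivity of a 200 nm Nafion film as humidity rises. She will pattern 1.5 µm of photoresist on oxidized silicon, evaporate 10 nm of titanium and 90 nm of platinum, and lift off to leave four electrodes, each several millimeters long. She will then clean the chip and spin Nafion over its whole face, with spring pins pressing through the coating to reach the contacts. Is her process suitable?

**Question 1. When does a Nafion process call for unusually thick resist?**

It does when the spin-cast Nafion is itself patterned by liftoff. The dispersion then lands on a resist pattern, which must survive the solvent and later carry away the unwanted polymer while leaving whole pads. For millimeter-scale pads on silicon dioxide and platinum, about 15–20 µm of resist helps, at least anecdotally, even though the dry film is well under a micrometer thick.

**Question 2. Which material does this student's resist actually pattern?**

It patterns only the metal. The resist is stripped before any Nafion reaches the chip, and the Nafion remains a continuous coating. There are no resist walls for it to cross and no polymer pads to separate. Her only liftoff involves 100 nm of evaporated metal against resist fifteen times as tall, which is an ordinary job for standard thin resist. A much thicker layer would add baking, exposure and development work without helping the conductivity measurement.

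**Question 3. How should she make and measure the chip?**

She should coat, expose and develop the 1.5 µm resist by her usual metal liftoff recipe and check that the openings are clear. Next she evaporates the titanium and platinum, lifts off and cleans away the residue. Before adding polymer, she confirms that each electrode is continuous and that none is shorted to a neighbor.

She then spins and cures the Nafion, measures its thickness and checks that the pins make contact. At each humidity, she lets the reading settle and obtains the film resistance R between the inner electrodes. Conductivity is L/(Rwt), where L is their spacing, w is the width of film carrying current and t is its thickness.

Her process is suitable, and she should go ahead with the 1.5 µm resist.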